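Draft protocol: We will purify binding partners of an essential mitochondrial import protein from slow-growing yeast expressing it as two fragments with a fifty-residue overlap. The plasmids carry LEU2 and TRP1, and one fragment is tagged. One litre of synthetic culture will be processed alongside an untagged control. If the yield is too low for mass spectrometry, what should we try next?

Comments: Proteins sticking to the beads are the usual concern, but the untagged control covers that.

More biomass, however, means more divisions under a handicap, and cells that lose a handicap take over. Yeast CRISPR plasmids with duplicate promoters illustrate this: the largest colonies are often unedited, probably having recombined away the editing machinery.

Your overlap probably allows recombination into a complete gene. If that product keeps the tag, you could credit the fragment with partners of the intact protein. Rich medium is therefore the wrong rescue. Viability won't preserve both plasmids, and one nonselective night can restore full-length protein.

1. Omit leucine and tryptophan from every plate, starter and production culture.
2. Increase the volume, say to four litres, with 2% glucose at 30°C.
3. Time the log-phase harvest using the doubling time in that medium.
4. Immunoblot the input with antibodies recognising both fragments, beside a full-length control, and discard batches containing intact protein.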